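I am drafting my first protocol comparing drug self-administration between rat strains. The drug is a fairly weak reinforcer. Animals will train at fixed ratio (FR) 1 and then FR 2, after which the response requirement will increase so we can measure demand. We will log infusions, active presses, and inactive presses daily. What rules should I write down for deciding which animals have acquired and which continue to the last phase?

The rule that matters most is that substantial intake is enough to continue. Some rats press both levers while infusions come easily and favor the correct one only under heavier requirements. Dismissing them at FR 2 understates acquisition, especially in the slower strain.

Add a saline group for each strain, with identical cues and schedules, because a published cutoff cannot tell you how much your rats press without drug. Starting at session three, average over the latest three sessions. Intake is substantial when it exceeds the matching saline mean + t × SD/√n, the upper 95% confidence limit for n controls with n − 1 degrees of freedom.

After FR 2, remove catheter failures and advance all rats above that line. Those already pressing at least 2:1 in favor of the active lever have acquired. Those getting there during a predefined part of escalation have acquired late, regardless of intake by then. Both contribute demand data, and the rest are non-acquirers.

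Present proportions after each of the three phases. The rule has had little testing, so also analyze demand without the late group.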